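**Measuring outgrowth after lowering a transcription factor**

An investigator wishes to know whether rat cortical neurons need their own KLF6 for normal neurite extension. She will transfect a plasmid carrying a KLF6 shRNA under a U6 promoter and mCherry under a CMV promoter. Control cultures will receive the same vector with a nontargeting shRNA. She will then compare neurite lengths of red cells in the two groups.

Use the plasmid's built-in marker to select cells, and analyze the experiment as an ordinary knockdown. Transfect equal amounts of DNA, culture the groups together, confirm that KLF6 is reduced in marked neurons, and apply the usual controls for shRNA specificity.

Marker design does become a concern when KLF6 is overexpressed with T2A-mCherry joined downstream of its coding sequence. In transfected rat cortical neurons, that construct promotes less neurite growth than untagged KLF6 and can look inactive, for reasons that remain unknown. Overexpression experiments therefore call for the untagged gene and a separate reporter plasmid, with any linked version checked against the untagged one.

In the knockdown vector, however, the hairpin and the fluorescent protein come from separate promoters. The plasmid encodes no KLF6 protein, and the only KLF6 in the cell is its own, unmodified form. There is no linked test protein whose activity could be lost, so moving mCherry to a second plasmid would correct nothing. The investigator should proceed with the single vector and trace the red cells as planned.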